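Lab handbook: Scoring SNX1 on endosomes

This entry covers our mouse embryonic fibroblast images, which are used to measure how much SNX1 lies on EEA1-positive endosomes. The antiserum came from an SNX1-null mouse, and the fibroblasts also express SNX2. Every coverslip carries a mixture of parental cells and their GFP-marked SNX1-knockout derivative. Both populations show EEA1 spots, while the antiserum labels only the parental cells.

1. Note the unlabeled knockout cells in your record. Serum from a null animal can recognize paralogs despite self-tolerance, which misleads most where the target is scarce. Here, matched cells lose the signal along with SNX1, so no paralog measurements or adsorption are needed.
2. Set the threshold using the GFP-positive cells, because they show background under identical conditions.
3. In parental cells, divide the above-threshold signal on EEA1-positive structures by the whole-cell above-threshold signal, so that cells of different brightness are comparable.
4. Report this fraction as SNX1, because the staining depends on that protein.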